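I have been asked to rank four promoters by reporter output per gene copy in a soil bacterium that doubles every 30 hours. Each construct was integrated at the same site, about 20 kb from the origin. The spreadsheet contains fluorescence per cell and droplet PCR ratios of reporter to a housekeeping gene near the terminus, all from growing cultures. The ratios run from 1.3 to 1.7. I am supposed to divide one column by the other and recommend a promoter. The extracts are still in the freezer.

My ranking will only be as good as that denominator. All four strains could carry one insertion, since replicating cells hold more origin DNA than terminus DNA. I am tempted to dismiss this at a 30-hour doubling time, but the excess depends on replication time divided by doubling time. I do not know the former, and borrowing an E. coli fork speed would only hide that.

So I need a single-copy reference within about 10 kb of the site, outside the homology arms and absent from the vector. I will rerun the extracts, compute λ = −ln(negative droplets/total droplets) per channel, and use λ_reporter/λ_neighbor.

I also need replicate wild-type cultures at the same growth stage. Native site/neighbor will give my one-copy baseline, and neighbor/terminus will show whether positional bias really is this large in our species. One blanket correction will not do, since harvests may differ.

If all four match baseline and whole-locus PCR agrees, I will assign each one integrated copy and rank on fluorescence. Any that stay high get checked for backbone and extra insertions first.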